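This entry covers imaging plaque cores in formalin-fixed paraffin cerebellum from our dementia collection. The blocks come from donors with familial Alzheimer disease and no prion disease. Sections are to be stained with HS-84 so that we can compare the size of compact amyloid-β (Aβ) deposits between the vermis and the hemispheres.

1. Read the diagnosis, because HS-84 misses prion protein cores in fixed cerebellum from F198S Gerstmann–Sträussler–Scheinker disease, lighting their rims instead. These Alzheimer blocks contain Aβ deposits, which it binds.
2. Stain as usual, keeping one section unstained to reveal autofluorescence.
3. Consult adjacent Aβ and tau immunostains wherever identity matters, since HS-84 also binds tau and cannot name a protein by itself.
4. Hold the exposure constant so that regions are comparable, and measure the deposits from the HS-84 images.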